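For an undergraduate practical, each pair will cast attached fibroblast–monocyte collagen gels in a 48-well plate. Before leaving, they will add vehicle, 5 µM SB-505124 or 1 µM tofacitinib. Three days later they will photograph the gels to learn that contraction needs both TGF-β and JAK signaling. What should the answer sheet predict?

You are probing two pathways at a single moment in a slow response. Pathways that are both necessary need not be vulnerable at the same time, so a shared schedule can reveal one and hide the other.

Your students will probably see inhibition with SB-505124 alone, and write that JAK plays no part. The two drugs have opposite timing in these gels. SB-505124 works at 0 h and not at 24 h, while tofacitinib fails at 0 h and largely prevents contraction at 24 h. Why it does so remains unresolved.

Arrange a brief visit the next day. Have students dose separate, previously drug-free gels with each inhibitor at 24 h, leaving the medium in place and giving the other wells vehicle. The evidence is narrow, so rehearse both times with your own cells before printing that crossover as the expected answer.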